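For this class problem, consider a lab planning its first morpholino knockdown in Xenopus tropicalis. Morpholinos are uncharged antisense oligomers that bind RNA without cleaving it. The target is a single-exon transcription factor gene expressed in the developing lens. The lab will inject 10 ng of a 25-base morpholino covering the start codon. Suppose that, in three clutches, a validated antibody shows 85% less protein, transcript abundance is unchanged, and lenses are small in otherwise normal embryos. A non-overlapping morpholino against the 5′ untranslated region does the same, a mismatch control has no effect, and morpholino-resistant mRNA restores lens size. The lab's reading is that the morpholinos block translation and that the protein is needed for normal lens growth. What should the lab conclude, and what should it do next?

The protein falls by 85% while the transcript stays level, and I should first ask whether that fits the proposed mechanism. A morpholino over the start codon or the 5′ untranslated region obstructs initiation without cutting RNA, so unchanged abundance is what I would expect. Altered splicing of the target is no alternative, because the gene has one exon. The antibody is validated, which leaves little reason to doubt the protein measurement.

Could the small lenses come from something else? I know that morpholinos can cause stress responses and disturb the splicing of unintended transcripts, and a mismatch control alone cannot exclude sequence-specific effects. However, two non-overlapping sequences are unlikely to share an accidental target that affects the lens. They could share general toxicity or cause developmental delay, but the embryos are otherwise normal, and resistant mRNA restores lens size with the morpholino still present. A peculiar batch of eggs will not explain three clutches.

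The rescue might mislead if excess transcription factor enlarged lenses independently and masked unrelated damage. For that to explain everything, though, both morpholinos would have to cause the same incidental lens defect while their demonstrated depletion of a lens protein did nothing. That is much less plausible than the lab's reading.

I also wonder whether a mutant is needed before drawing a conclusion. It would provide independent evidence and show the effect of complete loss, but no observation here is in conflict and awaiting that test. The remaining 15% of protein means a null could be more severely affected, which leaves the claim intact. Nor does the lab claim that the protein acts within lens cells themselves, or specify which cellular process fails.

None of these objections holds up, and I am confident in the interpretation. The lab should conclude that the morpholinos block translation and that the protein is needed for normal lens growth. It should go ahead as designed and, given these results, write up the finding and move on to how the factor controls lens size, with no further controls.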